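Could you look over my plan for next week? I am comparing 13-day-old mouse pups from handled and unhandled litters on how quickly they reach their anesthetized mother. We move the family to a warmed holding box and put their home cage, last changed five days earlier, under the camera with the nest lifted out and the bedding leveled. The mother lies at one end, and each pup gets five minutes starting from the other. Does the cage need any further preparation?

No, you can run it as planned. Extra preparation matters when pups this age are tested on entirely clean bedding, where most may freeze even with their mother present. The remedy there is to mix in some soiled home bedding. Your pups will be walking on bedding they have lived on for five days, so the whole floor already smells familiar.

Position the mother consistently, keep her warm, and record each pup's latency. Keep pups that never arrive as censored at five minutes, and account for litter when you compare the groups.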